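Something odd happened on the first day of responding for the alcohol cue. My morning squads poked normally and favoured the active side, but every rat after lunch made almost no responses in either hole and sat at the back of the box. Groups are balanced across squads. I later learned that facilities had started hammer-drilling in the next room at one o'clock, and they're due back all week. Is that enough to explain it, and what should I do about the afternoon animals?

Yes, that is very likely the explanation. Hammer-drilling produces both noise and vibration, and rats that sit at the back and ignore both holes look frightened. The timing fits, and a weak cue would hardly silence every afternoon rat while sparing the morning ones. Time of day is unlikely if these squads responded normally during afternoon conditioning. Still, spend five minutes triggering each hole and cue, and confirm that the right program was loaded after lunch.

Pause the afternoon testing now, because repeated drilling while they are in the boxes could condition fear to the chambers. Ask facilities for fixed quiet hours, ideally covering your usual slots. If they can't oblige, wait until the work ends, as a week's gap should cost little of a well-trained association. Moving everyone to the morning is reasonable if you can't wait, though it changes their testing time. Check whether the noise reaches the housing room as well, and tell the animal care staff. The morning squads can continue if both rooms are quiet for them.

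Once it is quiet, give the afternoon rats a day or two of normal handling, then a short session in the boxes with the holes covered and no cues. If they explore and rear normally, restart their test sequence the next day. They earned almost no cues, so there has been little opportunity for extinction. If they still freeze, give another habituation session or two. Fall back on a couple of reminder conditioning sessions only if needed, and record that their training then differs from that of the morning rats.

Exclude the disrupted session for every afternoon rat, regardless of its individual score, and report the reason. Treat the restart as their first valid test day, include morning versus afternoon as a blocking factor, and check that the effect points the same way in both. Because your groups are balanced across squads, the main comparison should survive.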